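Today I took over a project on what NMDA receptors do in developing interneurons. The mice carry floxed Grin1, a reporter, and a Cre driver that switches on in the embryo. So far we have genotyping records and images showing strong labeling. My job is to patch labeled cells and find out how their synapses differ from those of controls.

I should calibrate this driver by measuring the NMDA/AMPA ratio in every cell I patch. Those below the matched control minimum will be my affected group, and labeled neighbors above it will be internal controls.

Trusting the label could halve my effect. One Grin1 allele can give nearly uniform loss in neurogliaform cells with Nkx2.1-Cre, yet with Htr3A-Cre leave roughly a quarter null and half above a ratio of 1, whether pups are one week old or three. Those figures are tentative, so my own pilot will set my recording numbers.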